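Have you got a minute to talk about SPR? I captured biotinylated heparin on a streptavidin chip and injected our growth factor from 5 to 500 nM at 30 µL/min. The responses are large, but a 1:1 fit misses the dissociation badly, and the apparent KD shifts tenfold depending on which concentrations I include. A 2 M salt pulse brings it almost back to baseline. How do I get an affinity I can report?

Your best route is an equilibrium measurement on a much sparser surface, reported as an apparent KD. Heparin offers overlapping, unequal sites, so there may be no single 1:1 constant to find. Your large responses make mass transport and rebinding the first suspects, followed by avidity if the protein oligomerises, then carryover from incomplete regeneration.

On the existing chip, inject 50 nM at 10, 30 and 100 µL/min. Faster binding at higher flow indicates transport limitation. Then inject soluble heparin during dissociation: a much faster decay points to rebinding or multivalent attachment.

On a fresh chip, capture roughly 10 and 30 RU of heparin in separate channels, aiming for protein responses below about 100 RU. Use end-biotinylated material, since labelling along the chain can disrupt sites. Keep a streptavidin-only reference and inspect its raw trace, because basic proteins often stick to dextran. HEPES with 150 mM NaCl and 0.05% Tween 20 is a good starting buffer, with 0.1 to 1 mg/mL BSA if needed.

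Run ten or so twofold dilutions at 50 to 100 µL/min, covering at least tenfold either side of the expected KD, with buffer blanks for double referencing. Inject until the curves plateau, slowing the flow if volume is limiting. Try two 60-second salt pulses for regeneration, and repeat a middle concentration at the end to confirm that the surface is stable.

Fit plateau response against concentration, and report the mean and spread of three independent series, with the buffer, heparin source and density. The value should hold across both densities and when you drop the top concentration. Resist switching to a two-site kinetic model just because it fits, as extra parameters usually will.

If the curves never plateau or saturate, premix a fixed, low protein concentration with a heparin dilution series and report the competition IC50. For something closer to a single-site KD, use a short, size-defined heparin oligosaccharide, with ITC if you have plenty of protein.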